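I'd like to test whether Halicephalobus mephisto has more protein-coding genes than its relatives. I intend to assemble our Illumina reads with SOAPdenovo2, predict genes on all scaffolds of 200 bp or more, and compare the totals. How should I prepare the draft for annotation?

Most people would drop the short scaffolds, but that discards real genes. Shattered SOAPdenovo2 drafts of this species are about 50% oversized yet incomplete, so gene counts can mislead with or without filtering. Build drafts under several settings and compare their lengths at 200 bp and 1 kb cutoffs. Then map the reads with BWA-MEM and compare BCFtools SNPs per base with GenomeScope's raw-read heterozygosity. If length plunges and heterozygosity falls well short, reassemble. Changing k may not help, so try Platanus with a k-mer step of 10, and annotate only a draft that passes.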